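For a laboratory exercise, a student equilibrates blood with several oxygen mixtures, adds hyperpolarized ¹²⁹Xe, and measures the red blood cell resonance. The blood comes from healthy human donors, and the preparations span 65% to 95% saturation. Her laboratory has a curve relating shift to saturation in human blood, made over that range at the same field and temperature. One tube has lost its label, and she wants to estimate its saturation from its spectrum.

1. How do these shifts arise? Xenon entering red cells resonates at a frequency sensitive to hemoglobin oxygenation. In humans, the shift increases with saturation.

2. When would that curve mislead, and does it here? It misleads in pigs, whose shift decreases with oxygenation, apparently even beyond saturation, and needs calibrating against oxygen pressure. Her blood is human and within the calibrated range, so the curve applies.

3. What should she do? She should fit the peak, reference it as the calibration did, and read off the saturation with its uncertainty.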